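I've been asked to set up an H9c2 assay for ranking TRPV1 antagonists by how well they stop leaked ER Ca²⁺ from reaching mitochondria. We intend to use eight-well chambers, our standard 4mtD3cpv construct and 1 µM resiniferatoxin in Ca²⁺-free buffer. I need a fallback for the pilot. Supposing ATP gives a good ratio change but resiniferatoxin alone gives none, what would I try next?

I would have a loud control and a silent test. That combination shows that the equipment works for large events, but leaves its lower limit unknown. Any process that is mostly undone as it proceeds could be running beneath that limit.

ATP releases stored Ca²⁺ in a rush, while SERCA has time to take back much of a TRPV1 leak. So I might abandon a usable assay, believing there was no transfer to inhibit. Indeed, 4mtD3cpv fails to show this rise in H9c2 cells even at a higher dose. Its modest affinity is the likely explanation, although that isn't settled.

My instinct would be to leave the agonist on longer and let the signal build. But in this system the early rise gives way to a fall by 30 minutes, so I'd be ranking compounds against a different effect.

The first change, then, is to move to mito-R-GECO1, which is sensitive enough to show the rise. The second is a resiniferatoxin series reaching 10 µM, preferably checked with an ER reporter, as I can't assume that 1 µM opens enough internal channels. I'll capture the first several minutes at one frame per 5 seconds and check that matrix pH doesn't explain any brightening. For a reference blocker I'll use 10 µM 5′-iodoresiniferatoxin, testing it alone as well, because it can lower the matrix signal by itself.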